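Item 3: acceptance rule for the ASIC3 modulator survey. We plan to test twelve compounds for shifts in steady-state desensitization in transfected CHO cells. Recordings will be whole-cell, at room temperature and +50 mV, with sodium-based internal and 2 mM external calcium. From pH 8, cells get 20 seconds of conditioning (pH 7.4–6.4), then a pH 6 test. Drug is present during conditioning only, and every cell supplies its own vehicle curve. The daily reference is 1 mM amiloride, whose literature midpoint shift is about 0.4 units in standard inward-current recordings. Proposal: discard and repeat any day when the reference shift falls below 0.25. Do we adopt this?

A vehicle curve from every cell takes care of differences in expression and starting midpoint, and pH 8 is a sensible resting condition. Calcium influences ASIC3 gating, but it is fixed at 2 mM. Leaving drug out of the test pulse also limits direct block of the measured peak, provided it washes off quickly.

The difficulty is that the 0.4-unit benchmark comes from inward currents, normally recorded at negative potentials, whereas these cells will sit at +50 mV. Amiloride is mostly positively charged across the conditioning range and binds in the pore, within the membrane field, so depolarization weakens its occupancy there. If it shifts desensitization by occupying the pore and hindering closure, the shift will shrink at +50 mV. Applying it only during conditioning does not help, because that is exactly when it must bind. Amiloride may also act at extracellular sites that sense little voltage, and 1 mM may preserve some pore occupancy, so the size of the loss is uncertain. Still, losing just 40 percent of the effect would put a perfectly good day below the cutoff, and repeating that day would fix nothing.

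Do not adopt the rule yet. First measure the amiloride shift in a handful of cells with conditioning at both −60 and +50 mV, each against its own vehicle curve. If the shift at +50 mV sits comfortably above 0.25, adopt the rule as proposed. If it approaches 0.4 only at −60 mV, run the survey and its acceptance rule at that potential, since cationic test compounds could be missed for the same reason. If it is small at both, the benchmark does not transfer to this preparation and should not be used to discard days.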